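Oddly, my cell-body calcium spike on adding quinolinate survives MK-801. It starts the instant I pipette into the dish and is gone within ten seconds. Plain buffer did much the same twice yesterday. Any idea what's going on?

This is most likely a mechanical artefact from the addition. Plain buffer does the same thing, and a squirt of fluid can shear cells enough to raise calcium without involving NMDA receptors. A real quinolinate response should usually persist while the drug is in the dish.

I'd consider these causes, in order:

1. The jet is stimulating the cells. Responses will be strongest near the tip and grow with pipetting speed. Add slowly against the far wall, for example 100 µl of a 10x solution into 900 µl over ten seconds.

2. The focus or dish is moving. Replay the movie and look for blurring, cells leaving their regions of interest, or a jump in background. Clamp the dish, keep the tip off it and use focus lock if available.

3. The added solution differs from the bath. Match temperature, pH and osmolarity by using the same batch of HEPES-buffered saline, kept beside the microscope. Neutralise the quinolinate stock too, although its acidity wouldn't explain the buffer response.

The quickest test takes one dish. Withdraw some of its own bath solution and return it gently, then repeat briskly a few minutes later. A spike only with the brisk addition, with the image staying sharp and still, points to shear. If neither does anything but fresh buffer does, the solutions are mismatched. If even gentle additions trigger it, switch to continuous gravity perfusion at 1 to 2 ml/min, with matched flow between lines.

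Once buffer gives a flat trace, try quinolinate again. It's a weak agonist, so use around 1 mM in magnesium-free buffer with 10 µM glycine, and expect 10 µM MK-801 to block the response. Finish an unblocked dish with 100 µM NMDA to confirm that the cells have working receptors, since you currently seem to have no sustained response at all. Keep a buffer addition at the start of every recording as a built-in control.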